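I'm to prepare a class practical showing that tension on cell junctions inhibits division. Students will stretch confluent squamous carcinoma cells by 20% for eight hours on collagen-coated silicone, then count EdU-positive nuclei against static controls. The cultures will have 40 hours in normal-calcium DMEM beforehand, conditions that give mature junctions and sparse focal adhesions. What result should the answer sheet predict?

I needn't fret about unformed junctions, given the time and calcium. But the students will be pulling on the cells' footing as well as their neighbours. One action that sends two contradictory instructions can produce no visible response.

Here the footing can signal through focal adhesion kinase (FAK), which favours division and can respond to stretch however sparse the adhesions look. It probably counterbalances the junctions' message. The class could get matching counts and leave believing that tension does nothing. Since laboratories get differing results, I'll rehearse before promising anything.

To reveal the inhibition, I'll block FAK in a static and a stretched chamber, starting with 10 µM PF-573228 two hours early and keeping it there throughout. I'll run vehicle pairs too, and stain for phospho-FAK to verify both activation and blockade. Control and α-catenin knockdowns will both get the drug. If four rehearsals bear it out, the sheet will predict little change with vehicle, fewer labelled nuclei on stretching with inhibitor, and loss of that drop with inhibitor plus α-catenin knockdown.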